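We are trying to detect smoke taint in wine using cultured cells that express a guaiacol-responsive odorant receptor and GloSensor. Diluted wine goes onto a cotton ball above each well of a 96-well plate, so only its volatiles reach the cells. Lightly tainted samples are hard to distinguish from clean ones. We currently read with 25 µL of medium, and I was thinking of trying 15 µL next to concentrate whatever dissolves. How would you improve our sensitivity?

Go up to 50 µL first. Less liquid ought to mean faster arrival and less dilution, but that reasoning points the wrong way in this assay. Cells under very little medium give weaker responses, perhaps through osmotic stress or a reduced substrate supply. Near 20 µL, expect to keep only about a third of the signal available at 50 µL. Fill sample, standard and blank wells identically, or filling errors will look like differences in taint. Support for the exact volume is limited, so confirm it by running one guaiacol standard at several volumes, each with its own blank.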